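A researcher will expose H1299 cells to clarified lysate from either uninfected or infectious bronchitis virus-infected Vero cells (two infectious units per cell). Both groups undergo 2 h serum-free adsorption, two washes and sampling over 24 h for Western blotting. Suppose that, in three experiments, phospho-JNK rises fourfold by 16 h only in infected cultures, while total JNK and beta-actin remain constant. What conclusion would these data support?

Because JNK responds to many stresses, you could reasonably suspect the Vero material, serum withdrawal or washing. Your mock cultures receive all three, however, and show no rise. Handling stress also tends to produce an early, transient response, which fits poorly with a fourfold increase developing by 16 h in only one group.

The mock does not perfectly match substances generated in infected Vero cells, such as cytokines or released viral RNA. To explain your result, these would have to act during adsorption or persist through two washes, then produce a substantial delayed response. That is possible, but the timing fits ongoing infection better. A UV-inactivated inoculum would test whether replication is required.

Your data would support the conclusion that infectious bronchitis virus infection activates JNK in H1299 cells, as measured by an approximately fourfold increase in phosphorylation by 16 h. Constant total JNK and actin show that this is not explained by more JNK protein or unequal loading. The blots would not yet identify the viral trigger or upstream kinase, or show whether JNK helps the virus, restricts it or contributes to cell death.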